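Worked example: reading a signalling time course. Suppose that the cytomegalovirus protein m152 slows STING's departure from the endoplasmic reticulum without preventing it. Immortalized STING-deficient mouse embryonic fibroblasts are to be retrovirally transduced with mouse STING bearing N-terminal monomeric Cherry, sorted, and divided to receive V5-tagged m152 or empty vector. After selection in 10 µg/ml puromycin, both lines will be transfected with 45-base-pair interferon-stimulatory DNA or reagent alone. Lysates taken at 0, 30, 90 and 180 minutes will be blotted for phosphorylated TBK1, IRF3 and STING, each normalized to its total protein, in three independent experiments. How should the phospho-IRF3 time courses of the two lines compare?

Let's follow the order of events. Transfected DNA activates cGAS, cGAMP binds STING, and STING must leave the endoplasmic reticulum before it efficiently supports TBK1 activation and IRF3 phosphorylation. Slower exit should therefore mean later phospho-IRF3.

Now suppose we got identical curves despite clean controls. What could we have missed? Overexpressed STING might outnumber m152, letting enough escape to saturate IRF3 phosphorylation. That would require a substantial excess, and with both proteins expressed from introduced constructs and m152 under strong selection, we have no particular reason to expect one. Splitting one sorted population also starts the lines with matched STING levels.

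Could Cherry distort signalling? It is monomeric and sits at the opposite end from the C-terminal tail that recruits TBK1 and IRF3. A seriously inactive or constitutively active fusion would also show up in our empty-vector and reagent-only lanes.

We should therefore see a delayed rise with m152. Both lines start near baseline, and may still be low at 30 minutes because DNA delivery takes time. The deficit should be clearest around 90 minutes, then narrow by 180 as m152 cells catch up and controls plateau or decline, although full convergence may come later. Phospho-TBK1 and phospho-STING should lag similarly.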